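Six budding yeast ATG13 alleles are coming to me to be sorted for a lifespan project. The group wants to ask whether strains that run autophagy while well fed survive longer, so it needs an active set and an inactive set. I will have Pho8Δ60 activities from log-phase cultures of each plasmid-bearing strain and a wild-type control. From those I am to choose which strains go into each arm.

Pho8Δ60 activity in fed, dividing cells can sit close to wild type even when autophagy is constitutive. Sorting on that number could put active strains in my inactive arm and blur any lifespan difference.

Alleles that reproducibly beat the control can go straight into the active set. The rest get a second look beside wild type, matched for vector and medium. Starting at OD600 0.3, I'll give them four hours in 200 mM hydroxyurea (HU), with untreated and nitrogen-starved portions alongside. This strongly lifts the signal of plasmid-borne Atg13-44A without moving wild type. I have yet to learn whether our alleles behave likewise.

The lifespan cultures won't contain HU, which matters here. The lift probably reflects less dilution by growth, but drug stress may contribute, so I can't use those values as untreated flux. For alleles that respond only in HU, I'll look for excess autophagic bodies by electron microscopy of untreated pep4Δ cells. Those with an excess will join the active arm, and I'll keep the other responders out of both arms.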